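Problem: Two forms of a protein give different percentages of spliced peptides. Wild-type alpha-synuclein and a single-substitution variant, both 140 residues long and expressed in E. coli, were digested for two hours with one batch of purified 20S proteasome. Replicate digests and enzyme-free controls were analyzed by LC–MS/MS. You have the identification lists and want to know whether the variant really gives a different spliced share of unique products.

The usual approach is to subtract the controls and compare spliced products as a fraction of all unique products. This can mislead when synthetic substrates differ in length. Products retaining an original substrate end are spliced much more often than internal products, so short substrates tend to score higher. Synthesis impurities with missing residues can also be cut into apparent spliced products that never appear in enzyme-free controls.

Here, both substrates are expressed proteins of 140 residues. Each has the same amount of interior between its two ends, and neither went through the chemical coupling steps that leave deletion impurities. The ordinary comparison is appropriate, so proceed as follows.

1. Search each digest against its own protein sequence, using identical peptide length limits and identification thresholds.
2. Remove products found in the matching enzyme-free controls.
3. Collapse repeated identifications into unique sequences. Count a sequence as non-spliced whenever ordinary cleavage explains it.
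4. For each digest, divide the number of unique spliced products by the number of all unique products.
5. Calculate the difference between the mean shares of the two proteins, with a confidence interval based on independent digests. Repeated injections of one digest do not count as replicates.
6. Inspect the spectra behind any difference, and check that the runs reached similar depth. A weak run can lose faint products and shift the share.

If the interval excludes zero and the identifications hold up, report a difference under these digestion conditions. Otherwise, report that the data do not establish one. No length adjustment or screen for synthesis errors is needed. Describe the result as a share of distinct sequences, since these counts do not measure molar yield.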